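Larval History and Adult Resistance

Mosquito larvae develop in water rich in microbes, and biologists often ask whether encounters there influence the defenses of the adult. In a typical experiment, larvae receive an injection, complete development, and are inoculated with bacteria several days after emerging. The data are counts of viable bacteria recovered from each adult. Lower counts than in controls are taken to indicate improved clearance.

The decisive choice is the larval stimulus. A killed inoculum appears cleanest because it cannot infect the adult, but that precaution can abolish the effect being sought. Live E. coli typically reduces adult loads to less than half, and indigestible microspheres do nearly as well. What seems to count is continued presence across metamorphosis.

A sound experiment therefore centers on live bacteria and compares them with beads, killed cells, sterile medium and no injection. Carryover is handled at the plating stage. Larvae receive an antibiotic-sensitive strain and adults a resistant one, so selective plates prepared 24 hours after challenge exclude the first inoculum. Analysis should allow the sexes to respond differently.

Unchallenged adults reveal whether bacteria survive or hemocytes remain elevated. Either finding warrants the term transstadial immune activation, since priming implies an intervening resting state.

These expectations rest on limited work in Anopheles gambiae, and the comparison groups test them locally. Dead bacteria may work by feeding or in other insects. Improved clearance also need not extend survival and can accompany greater susceptibility to other infections.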